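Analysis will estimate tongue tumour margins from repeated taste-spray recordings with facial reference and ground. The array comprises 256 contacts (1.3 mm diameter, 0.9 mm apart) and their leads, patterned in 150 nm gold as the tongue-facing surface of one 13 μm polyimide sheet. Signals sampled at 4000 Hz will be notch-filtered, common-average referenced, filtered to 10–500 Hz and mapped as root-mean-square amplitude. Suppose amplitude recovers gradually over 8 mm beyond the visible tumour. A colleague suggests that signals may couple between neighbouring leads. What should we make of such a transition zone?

Your colleague's mechanism exists, but it is probably small. Neighbouring traces have roughly picofarads of mutual capacitance, equivalent to tens or hundreds of megohms at 500 Hz, against roughly tens to hundreds of kilohms for wet contacts. Leakage of about a percent or less could not spread a boundary over 8 mm, nearly four contact spacings.

The larger problem is that the leads are on the tongue-facing surface, with no insulating cover described. Bare gold touching wet mucosa records along its whole length. A lead just 50 μm wide and 30 mm long would expose 1.5 mm², more than the contact's 1.3 mm². A contact over healthy tissue whose lead crosses tumour will therefore report a mixture, as will the reverse arrangement. This could turn a sharp boundary into a gradient that follows the wiring. Conduction through tissue and saliva adds further blur, plausibly over millimetres, and both effects would repeat with every spray.

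You shouldn't interpret the zone as infiltration or an 8 mm margin. As built, spatial mixing is the likelier explanation. Insulate the leads, leaving only the contacts open, measure the blur across a known sharp boundary in a wet phantom, and repeat with the array rotated. Any wider transition that stays fixed to the anatomy would then merit comparison with histology.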